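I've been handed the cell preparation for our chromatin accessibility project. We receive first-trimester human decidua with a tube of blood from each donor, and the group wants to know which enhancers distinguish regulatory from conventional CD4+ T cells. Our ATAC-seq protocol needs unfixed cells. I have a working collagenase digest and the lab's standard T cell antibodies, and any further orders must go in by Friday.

Which cells would our standard panel miss? It defines Tregs as CD127-low, yet at term some decidual Tregs carry CD127. If that holds earlier, I'd be mapping only part of the lineage. I'll order CD26 and try CD25-high CD26-low with CD127 unrestricted. The blood can stay on CD25/CD127.

The comparator matters just as much. Picking only CD25-negative, PD-1-negative, CD127-positive cells would favour resting cells, and activation enhancers could then look Treg-specific. I'll take the CD25-low/intermediate population, stopping short of the Treg boundary. Its PD-1-high cells stay in, as their expression suggests ordinary effectors.

I can't assume this transfers. Support is thin, comes from term tissue and varies between labs. So I'll first run the surface panel on spare digest from several donors, fix it, and add FOXP3 and Helios. For both candidate Treg gates, I need the share of gated cells that are double-positive (purity) and the share of all double-positive CD4+ cells captured (recovery). Those together will decide my boundaries, and I'll restain a little of each sorted fraction before making libraries.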